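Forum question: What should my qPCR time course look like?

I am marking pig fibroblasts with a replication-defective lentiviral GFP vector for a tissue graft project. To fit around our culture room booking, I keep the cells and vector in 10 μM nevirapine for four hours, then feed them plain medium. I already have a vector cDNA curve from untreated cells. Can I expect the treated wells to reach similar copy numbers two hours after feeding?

Best answer: Probably not. Sketch a flat or slowly rising curve, shallower than your untreated cells' initial rise. Although nevirapine binds reversibly, synthesis can stay suppressed for hours after such a pulse. Stalled particles decay, and even allowing for that can overestimate recovery. The cause is unsettled and the evidence comes from 293T cells, so check your fibroblasts. Run untreated, pulsed and continuously treated wells with identical feeds. Measure early and late cDNA at feeding, hourly afterward and next day, all against one untreated reference. Choose your harvest from those curves.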